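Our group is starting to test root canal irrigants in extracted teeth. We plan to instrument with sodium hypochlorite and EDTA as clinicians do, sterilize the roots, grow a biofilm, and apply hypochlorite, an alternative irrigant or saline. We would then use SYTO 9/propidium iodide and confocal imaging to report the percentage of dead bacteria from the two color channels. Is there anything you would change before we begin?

Yes, remove hypochlorite from specimen preparation. Use saline, then brief, sonically activated 17% EDTA and an ultrapure water rinse. Hypochlorite, more so with EDTA, can make bacteria-free dentin fluoresce red, tapering with depth as though bacteria had died there. Wherever it remains as a treatment, expect that your percentage may run high. This has not been widely confirmed, so send sterile roots through every regimen and image them identically. Accept only scoring rules that find almost nothing dead in those roots. Failing that, report the fluorescence as confounded and rely on culture.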